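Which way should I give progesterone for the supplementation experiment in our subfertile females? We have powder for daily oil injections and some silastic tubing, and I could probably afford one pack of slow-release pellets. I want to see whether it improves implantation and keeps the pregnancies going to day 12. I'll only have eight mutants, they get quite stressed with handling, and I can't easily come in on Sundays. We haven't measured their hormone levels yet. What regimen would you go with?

I'd use silastic implants, which avoid daily handling and Sundays. Start with 2 cm of powder-packed tubing, about 1.6 mm internal diameter, sealed and soaked overnight in sterile saline. Insert subcutaneously under isoflurane with analgesia on day 3 (plug is day 1), since earlier progesterone can disturb embryo transport.

Release varies, so first check serum levels in two or three ovariectomized wild types, aiming for roughly 30 to 60 ng/ml. Add tubing if they fall short, or buy 21-day pellets if you can't pilot.

Give four mutants progesterone and four empty implants, taking blood at insertion. On day 12, count viable and resorbing sites and measure progesterone again. Only a large rescue will show with eight mice, so treat a negative result as inconclusive.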